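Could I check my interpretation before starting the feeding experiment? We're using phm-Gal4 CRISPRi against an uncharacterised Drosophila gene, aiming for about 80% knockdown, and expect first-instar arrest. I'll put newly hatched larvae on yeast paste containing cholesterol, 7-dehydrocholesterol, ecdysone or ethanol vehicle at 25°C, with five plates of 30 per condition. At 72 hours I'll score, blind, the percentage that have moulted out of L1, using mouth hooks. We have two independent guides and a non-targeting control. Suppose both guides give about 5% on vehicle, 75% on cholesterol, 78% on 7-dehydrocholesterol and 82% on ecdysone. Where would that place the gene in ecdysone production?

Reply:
Two guides agreeing makes an off-target effect unlikely, and rescue by ecdysone argues that the larvae arrest for lack of hormone and can still respond to it. Oxidation of 7-dehydrocholesterol in warm yeast paste would be a worry if that arm failed, but at 78% enough evidently gets through. The tempting conclusion is that the gene acts before cholesterol is converted, in sterol uptake or trafficking.

That logic requires a complete block, however, and you are aiming to leave about a fifth of the expression. If the gene supports the conversion of cholesterol to 7-dehydrocholesterol, or even a later step, extra substrate could push more material through the remaining activity, provided that step is not already saturated. Yeast paste supplies mostly ergosterol and little cholesterol, so your supplement could be a large increase in usable substrate. A precursor can then rescue a defect lying downstream of it.

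The timing makes this more plausible. Normal larvae leave L1 about a day after hatching, so scoring at 72 hours gives a weakly rescued gland three times as long to reach the moulting threshold. Larvae that moult at 26 hours and at 65 hours count identically. The similarity of 75%, 78% and 82% could therefore conceal very different rates of hormone production, and the small differences give no ordering. The 5% on vehicle shows that the supplements really help, but cannot show where.

I would read that result as a gene needed in the prothoracic gland for adequate ecdysone production, with a defect that extra sterol can overcome. Sterol supply is the leading candidate, but the step remains unassigned. I am fairly sure of the first statement and would not yet publish the placement.

Run the feeding, scoring also at about 30 and 48 hours to expose slow rescue. Before claiming a position upstream of cholesterol conversion, confirm that cholesterol still rescues a null or a verified gland-specific knockout, where there is no residual activity to drive.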